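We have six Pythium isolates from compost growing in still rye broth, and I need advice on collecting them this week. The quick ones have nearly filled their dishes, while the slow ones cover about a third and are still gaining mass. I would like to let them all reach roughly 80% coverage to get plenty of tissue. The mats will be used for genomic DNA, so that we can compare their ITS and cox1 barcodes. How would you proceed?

Let them reach 80% and take the larger yield. Such a late harvest would matter for expression or metabolite comparisons, because growing mats may already have exhausted their amino acids and would need staging by broth assays. You are reading DNA barcodes, which stay the same however well the mycelium is fed. Lift each mat when it is big enough, then rinse, blot, and freeze it. Extract the DNA, amplify both loci alongside a blank, sequence in both directions, and compare the reads with curated references.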